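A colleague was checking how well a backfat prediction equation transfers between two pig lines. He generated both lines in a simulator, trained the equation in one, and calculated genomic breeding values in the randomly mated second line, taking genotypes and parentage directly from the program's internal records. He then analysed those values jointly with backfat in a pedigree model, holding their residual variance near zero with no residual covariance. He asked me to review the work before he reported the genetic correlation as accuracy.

The analysis is appropriate. A genomic breeding value needs a free residual when genotyping mistakes, imputation or misrecorded parents introduce variation that departs from pedigree relationships. Here the simulator supplied every true allele and every true parent, so those sources are absent. The prediction is an exact additive sum inherited through the pedigree being fitted, leaving no residual to covary with backfat. He should keep his constraints and report the genetic covariance divided by the product of the two genetic standard deviations, together with its standard error.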